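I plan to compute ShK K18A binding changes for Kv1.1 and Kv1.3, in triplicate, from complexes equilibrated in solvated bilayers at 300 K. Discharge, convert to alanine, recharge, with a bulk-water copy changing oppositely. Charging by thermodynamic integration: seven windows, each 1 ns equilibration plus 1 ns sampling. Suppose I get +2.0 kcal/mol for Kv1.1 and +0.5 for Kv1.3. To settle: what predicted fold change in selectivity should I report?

Let's imagine the triplicates agree and the number still proves wrong. Where would we look? Removing a charge can create artefacts in a periodic box, but our bulk copy changes oppositely and keeps the total charge constant. Provided it stays well away from the complex, the residual error should be small and similar for both channels.

The step that agreement can't check is slow relaxation. With 1 ns of sampling per window, all three runs could miss the same salt-bridge rearrangement or shift in pose. We would need a differential error of 1.5 kcal/mol to erase the result. For one surface side chain on a disulfide-braced peptide, with the binding mode retained, a few tenths to roughly 1 kcal/mol is more plausible. That affects the magnitude but probably leaves the direction intact.

Now we convert, taking positive values as weaker binding. At 300 K, RT is 0.596 kcal/mol. Kv1.1 binding weakens by exp(2.0/0.596), about 29-fold, and Kv1.3 binding by exp(0.5/0.596), about 2.3-fold. The ratio is exp(1.5/0.596), so we report a predicted gain of about 12-fold in selectivity for Kv1.3 over Kv1.1, relative to wild-type ShK. For scale, an uncertainty of 0.5 kcal/mol in the difference would span roughly 5- to 29-fold.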